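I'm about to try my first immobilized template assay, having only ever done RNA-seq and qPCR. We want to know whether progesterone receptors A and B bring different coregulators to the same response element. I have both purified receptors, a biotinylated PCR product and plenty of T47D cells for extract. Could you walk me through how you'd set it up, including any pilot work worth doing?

I'd load each receptor onto bead-bound DNA, add nuclear extract, wash and compare recruited proteins by western blot. T47D cells contain abundant PR, so grow them in charcoal-stripped serum for two to three days before extraction to reduce nuclear receptor carryover.

Per reaction, bind about 2 pmol of purified PCR product to 20 µL of magnetic streptavidin beads. Block with BSA in 20 mM HEPES pH 7.9, 100 mM KCl, 2 mM magnesium chloride, 10% glycerol, 0.02% NP-40 and 1 mM DTT. Add receptor for 30 minutes, keeping 100 nM R5020 present from here on.

Wash away free receptor, which would compete for coregulators. Add 200 µg of clarified extract with protease inhibitors and 2 µg of poly(dI-dC), then rotate for an hour at 4°C. Wash three times quickly and elute in SDS sample buffer.

For the pilot, take each receptor through the whole assay in twofold steps from about 0.3 to 10 pmol, blotting for PR, SRC-1 and SRC-3 beside 5% input. Too much receptor can sometimes reduce recruitment even after that wash, so choose each isoform's lowest dose giving near-maximal coactivator signal, even if the doses differ. Include mutated-element, no-hormone and no-receptor controls. If the last shows substantial PR, immunodeplete the extract or use PR-negative T47D-Y cells.

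Then compare three independent extracts, subtracting the no-receptor signal and normalizing to bound PR much as you would to a reference gene, with an antibody recognizing both isoforms. Report unnormalized recovery too, and check that differences hold at neighboring doses. Scale up about fivefold for mass spectrometry to find unexpected partners.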